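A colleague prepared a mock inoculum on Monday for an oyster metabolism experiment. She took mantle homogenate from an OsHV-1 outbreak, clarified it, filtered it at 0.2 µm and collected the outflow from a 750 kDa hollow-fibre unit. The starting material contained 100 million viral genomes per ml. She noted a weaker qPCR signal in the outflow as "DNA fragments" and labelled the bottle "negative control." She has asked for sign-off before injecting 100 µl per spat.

Picking pores nominally smaller than the virion is the natural first choice, but I cannot approve the label. A few percent of OsHV-1 can cross this grade of membrane, some of it as infectious particles. At 5% passage, her ten million genomes per injection become half a million. Both doses may saturate mortality, so the control spat could die as readily as the infected group.

She should remake the batch at 500 kDa and top up each fraction to its initial volume with virus-free seawater. Multiplying the qPCR concentration by 0.1 ml will give the residual dose. SYBR Gold counts on 0.02 µm filters would challenge her fragment explanation if they approach the genome counts, though phages can contribute.

Above all, sign-off requires a survival comparison in susceptible spat given feed, retentate, permeate or seawater. The feed should cause disease, while the permeate group should fare like the seawater group. Persistent infectivity calls for another pass or a smaller cutoff. The 500 kDa recommendation rests on little evidence, and even full survival cannot establish that no virus remains.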